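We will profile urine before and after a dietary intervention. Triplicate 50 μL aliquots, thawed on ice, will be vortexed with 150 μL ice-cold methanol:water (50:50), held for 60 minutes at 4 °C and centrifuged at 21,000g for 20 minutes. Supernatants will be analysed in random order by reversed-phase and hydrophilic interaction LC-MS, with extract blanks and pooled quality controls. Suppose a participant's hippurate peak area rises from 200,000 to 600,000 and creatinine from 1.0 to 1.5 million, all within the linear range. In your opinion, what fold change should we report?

Your peak areas reflect how many ions reach the detector, which depends on both concentration in the urine and ionisation efficiency. Concentration in turn depends on how much water the participant passed. Hippurate rose 3-fold and creatinine 1.5-fold, so if hippurate excretion had not changed at all, the more concentrated second sample would still have given about 300,000. You see twice that.

Could something else move creatinine? Cooked meat or creatine supplements can raise its excretion, and if that explained the whole increase, the true hippurate change would be 3-fold. That would take a 50% rise in creatinine output, plausible soon after a large meat meal, but nothing you describe suggests it, whereas a 1.5-fold difference in urine concentration is routine. Co-eluting salts can also suppress ionisation, especially for creatinine near the reversed-phase solvent front. Taking its area from the hydrophilic interaction run, where it is retained, limits this, and your linear responses give no reason to suspect a large distortion.

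I also considered losses during the hour in cold solvent. To create a doubling, the preparation would have to halve hippurate relative to creatinine in only the baseline sample. Both compounds are stable and soluble in dilute urine containing about 38% methanol at 4 °C, and both samples get the same treatment, so this is not a realistic explanation.

I would report a 2-fold increase in creatinine-normalised hippurate, from a ratio of 0.20 to 0.40, with the raw 3-fold increase given alongside and labelled as uncorrected. This describes that participant's excretion relative to creatinine, rather than absolute daily output. If the intervention substantially changes meat or creatine intake, cross-check the normalisation against osmolality or specific gravity.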